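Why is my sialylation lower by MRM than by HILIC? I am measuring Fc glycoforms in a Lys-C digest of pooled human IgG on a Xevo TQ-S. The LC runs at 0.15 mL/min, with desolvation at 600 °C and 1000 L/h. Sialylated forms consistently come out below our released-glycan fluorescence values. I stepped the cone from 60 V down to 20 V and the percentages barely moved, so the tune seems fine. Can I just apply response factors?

Best answer: Check your heat and gas first. On this instrument, glycopeptides can shed sialic acid at a rate governed by desolvation temperature, desolvation gas flow and, less strongly, capillary voltage. Your cone ramp would look flat if the same damage occurred at every step.

At a sialylated parent's retention time, integrate its area P and the area D of the form with one fewer sialic acid. Calculate F = D/(D + P). The native smaller form must elute separately, or you will need a pure standard.

Move to about 400 °C, 400 L/h and 3 kV. Run all eight high/low combinations around that point, plus replicated center points, and model both F and parent signal. Choose settings with minimal F and enough signal. Screen cone and source offset too, and tune them for sensitivity if F ignores them.

Only then derive response factors against HILIC, and validate them on other samples. The evidence is limited to one instrument model and peptide backbone, so let your own F show how much of the gap is fragmentation.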